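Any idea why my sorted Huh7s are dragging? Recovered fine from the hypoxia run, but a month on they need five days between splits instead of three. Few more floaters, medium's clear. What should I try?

I'd test for mycoplasma first. Slower growth and extra floaters in clear medium fit well, especially after a shared sorter, and a good initial recovery argues against lingering sort injury.

1. Run a mycoplasma PCR on medium that has sat on dense cells for two to three days, and quarantine them meanwhile. If positive, discard them and test your other lines. Treat only irreplaceable cells, typically with Plasmocin for two weeks, then retest after two weeks off it.
2. Compare with unsorted Huh7s in the same medium. If both drag, try fresh medium with fresh glutamine and your previous serum lot, and check incubator CO2 and temperature.
3. Look at your splits. Huh7s dislike being sparse or overgrown, so split 1:2 or 1:3 at 70 to 80% confluence with minimal trypsin exposure.
4. If only the sorted cells are slow and they test clean, look for large, flat or multinucleated cells and rerun a DNA profile. Senescence or ploidy drift can follow hypoxia, particularly in a high DNA fraction.

While you wait, thaw an early vial, keep it separate and test it too, since anything frozen after sorting could share an infection. If it's clean and grows normally, switch to it. If the slowdown recurs in clean cultures, it is probably a property of that population, so run experiments within the first few passages.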